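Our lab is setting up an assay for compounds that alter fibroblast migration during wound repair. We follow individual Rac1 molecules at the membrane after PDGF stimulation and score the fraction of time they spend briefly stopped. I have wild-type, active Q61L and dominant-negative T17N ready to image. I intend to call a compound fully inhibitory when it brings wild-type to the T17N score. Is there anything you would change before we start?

Use starved or receptor-inhibited wild-type as your benchmark. Stops reflect binding to any slow partner, and T17N holds on to exchange factors, so it could stop even more than Q61L. The analogous KRAS mutant can outscore oncogenic KRAS, probably because its activator SOS1 is trapped roughly twice as much as its effector BRAF. That finding varies between laboratories and may not extend to Rac1. Check by tracking Rac1's exchange factors and effectors after PDGF and measuring GTP loading. Frequent stops with low loading and activator colocalization suggest upstream binding.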